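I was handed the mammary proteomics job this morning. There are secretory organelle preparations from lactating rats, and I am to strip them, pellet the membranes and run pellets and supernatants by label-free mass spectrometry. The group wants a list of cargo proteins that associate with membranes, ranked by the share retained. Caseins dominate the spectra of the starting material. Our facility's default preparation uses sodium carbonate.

The spectrometer cannot tell me why something pelleted, so my list depends on emptying these organelles. With this much casein, pH 11.2 carbonate will leave a minor luminal residue, enough to create false hits. Adding saponin, DTT and 1 M KCl won't cure that, and neither will flotation, since some residue floats.

I need the micelles dissociated. I'll give each 100 µg sample 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. Then I'll spin at 110,000 g for an hour, wash in 10 mM HEPES and respin. I mustn't increase the Tween, because 1% removes some bound αs1-casein. The detergents must come out before injection.

This buffer's superiority rests on qualitative blots, and other cargo needs validating, so I'll pilot it beside unpermeabilised material. I want calnexin retained, protein disulfide isomerase and β-casein released, and roughly a fifth or slightly less of αs1-casein pelleted. Anything released could still bind weakly in vivo.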